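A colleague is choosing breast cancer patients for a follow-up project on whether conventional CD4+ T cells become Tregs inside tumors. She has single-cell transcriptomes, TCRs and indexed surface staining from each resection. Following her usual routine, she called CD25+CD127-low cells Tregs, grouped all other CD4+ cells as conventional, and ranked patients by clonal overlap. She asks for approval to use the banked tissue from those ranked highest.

Redo the ranking before thawing anything. Her conventional group contains CD25+CD127+ cells, which in breast tumors can resemble activated Tregs and share many of their clones. High ranks could therefore reflect sharing between two Treg-like populations. She should separate double-positive, CD25-negative and CD25+CD127-low cells, then compare FOXP3, CCR8, LAYN and CTLA4 within each tumor, since this pattern is not yet well established. She should calculate all three pairwise overlaps and choose patients with those in view. The double-positives may be intermediates, but shared clones cannot establish the direction of conversion.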